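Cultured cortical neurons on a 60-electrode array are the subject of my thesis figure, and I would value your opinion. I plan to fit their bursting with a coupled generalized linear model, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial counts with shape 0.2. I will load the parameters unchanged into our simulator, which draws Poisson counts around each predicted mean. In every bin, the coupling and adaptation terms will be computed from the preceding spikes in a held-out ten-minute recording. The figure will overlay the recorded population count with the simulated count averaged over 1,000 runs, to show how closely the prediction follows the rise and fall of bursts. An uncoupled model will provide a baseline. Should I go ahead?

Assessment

You fit one count distribution and simulate another, and the two are far apart. With shape 0.2, the negative-binomial variance is the mean plus five times its square, so a mean of two spikes has a variance of 22, against two for Poisson. Individual simulated runs will be much less variable than the fitted model implies. Your figure shows only their average, though, and both distributions have the same mean.

That agreement would break down if simulated spikes fed back into the model. Different fluctuations would pass through the nonlinearity, coupling and adaptation, changing later means and potentially how bursts start and stop. In your procedure, every bin takes its history from the recording. A simulated count never influences the next prediction, so the discrepancy has no route by which to grow.

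Averaging 1,000 runs does leave some sampling noise. For a predicted population count of 100, the standard error is the square root of 100 divided by 1,000, with the division done first, or about 0.3 spikes. That will be invisible on the scale of a burst. Correlations between electrodes do not bias the result either, because the expected sum is always the sum of the expectations.

There remains the question of how much a close overlay shows. Bursts span many 10 ms bins, so a model given the recent spikes can follow them partly through persistence, perhaps lagging at onset. That would not establish that it generates bursts unaided, but your stated claim is about prediction. The held-out recording guards against overfitting, and the uncoupled baseline shows how much the other electrodes add beyond each electrode's own history.

Go ahead as planned. I am very confident that the Poisson draws will leave this figure essentially unchanged, because the averaged trace converges on your fitted model's prediction one bin ahead, which is the right quantity to set against the recorded rise and fall.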